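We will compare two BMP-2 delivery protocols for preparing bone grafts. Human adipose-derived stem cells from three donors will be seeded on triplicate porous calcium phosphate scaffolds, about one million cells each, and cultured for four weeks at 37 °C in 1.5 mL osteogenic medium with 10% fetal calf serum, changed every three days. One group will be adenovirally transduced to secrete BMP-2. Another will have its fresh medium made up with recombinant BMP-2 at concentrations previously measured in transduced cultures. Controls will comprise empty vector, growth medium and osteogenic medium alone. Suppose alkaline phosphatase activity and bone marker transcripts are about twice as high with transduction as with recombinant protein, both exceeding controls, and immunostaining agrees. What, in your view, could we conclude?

The recombinant BMP-2 is matched only at the moment of feeding, once every three days, whereas transduced cells replenish theirs continuously. The concentration measured in transduced cultures already reflects secretion minus ongoing losses, so adding that concentration once supplies less protein than those cells made.

This would matter little if most of the added protein remained available for 72 hours, but that is unlikely. A million cells in 1.5 mL bind and internalise BMP-2, it loses activity in warm medium, and calcium phosphate adsorbs it strongly, although some adsorbed protein may still signal. As a rough illustration, a 12-hour half-life would leave about 2% at the next feed and give an average of a quarter of the nominal concentration. Transduced cultures also lose BMP-2 at each change, but they restore it, secreting directly inside the pores. That exposure gap favours transduction and could readily account for a twofold difference. None of the controls addresses it, and immunostaining only confirms that the outcomes differ.

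You could conclude that both protocols promote osteogenic marker expression, and that transduction outperforms this particular dosing schedule. You could not conclude that gene delivery is more effective at equal exposure. To test that, measure BMP-2 at several times across a feeding interval in both groups, then add a recombinant arm dosed frequently or continuously enough to match the transduced profile, together with a higher-dose arm.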